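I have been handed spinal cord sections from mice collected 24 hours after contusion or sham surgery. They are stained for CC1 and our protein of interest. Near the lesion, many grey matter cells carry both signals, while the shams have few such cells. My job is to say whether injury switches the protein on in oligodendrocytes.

Images like these arise when oligodendrocytes gain the protein, but also when neurons carrying it gain CC1. Grey matter neurons near a contusion can turn CC1-positive within a day, even while the marker behaves in shams and injured white matter. The evidence is thin, so I will check our tissue by adding NeuN and SOX10. Since injury can weaken NeuN, only CC1-positive cells with SOX10-positive nuclei will count as oligodendrocytes when I rescore each mouse. Until then, I will report these cells as unidentified, possibly neurons, and confine oligodendrocyte claims to white matter.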